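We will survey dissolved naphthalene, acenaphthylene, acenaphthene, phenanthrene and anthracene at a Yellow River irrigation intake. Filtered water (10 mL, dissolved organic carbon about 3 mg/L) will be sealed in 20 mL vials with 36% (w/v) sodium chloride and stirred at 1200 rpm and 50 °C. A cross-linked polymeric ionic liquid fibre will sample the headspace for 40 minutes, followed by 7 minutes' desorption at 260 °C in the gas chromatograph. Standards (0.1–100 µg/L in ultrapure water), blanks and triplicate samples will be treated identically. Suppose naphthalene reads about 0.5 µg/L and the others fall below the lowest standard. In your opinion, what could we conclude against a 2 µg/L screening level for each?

To hide an exceedance, your method would have to lose over 75% of the naphthalene or 95% of the others relative to the standards.

River organic matter could bind these compounds, but at 3 mg/L, with partition coefficients of roughly 1,000 to 30,000 L/kg, it would hold about 10% at most, and very little naphthalene. Even a several-fold increase on salting would leave ample margin. Humic material cannot reach a headspace fibre, and volatile competitors are unlikely to crowd the coating without gross contamination. The near-saturated salt also swamps differences in ionic strength between river water and standards.

Filters, stir bars and septa can take up hydrocarbons as well. Identical treatment largely cancels these losses, provided that it includes filtration. Glass fibre is preferable to nylon, which can retain the three-ring compounds strongly.

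With clean blanks, I would conclude that all five are below 2 µg/L in the dissolved fraction at the times sampled. Report naphthalene as about 0.5 µg/L and the others as below 0.1 µg/L, which does not mean absent. Calibration in ultrapure water is adequate for this decision, although the result does not cover hydrocarbons carried on the sediment you filtered out.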